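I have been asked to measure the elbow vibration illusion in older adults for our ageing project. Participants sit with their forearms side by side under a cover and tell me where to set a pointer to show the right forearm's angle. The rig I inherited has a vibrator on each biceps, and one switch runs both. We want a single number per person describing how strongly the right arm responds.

I cannot call that number the right arm's alone. With parallel forearms, the brain seems to compare their spindle signals, so vibrating the left biceps too should remove about 2–3°, roughly a fifth of the extension illusion, even with a pointer. I will wire separate switches and turn the left forearm outward about 90° at the same elevation, which largely removes its influence. The evidence is thin and comes from young men, so I will first compare left vibration on and off in both postures, always vibrating the right.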